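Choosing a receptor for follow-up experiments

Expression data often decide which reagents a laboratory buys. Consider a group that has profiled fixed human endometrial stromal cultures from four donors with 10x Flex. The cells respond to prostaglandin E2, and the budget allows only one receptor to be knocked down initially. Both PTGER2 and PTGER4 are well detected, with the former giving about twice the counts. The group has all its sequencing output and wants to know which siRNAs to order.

The purchase rests on a comparison between genes, and therefore between different sets of probes. Within a set, yields may span more than two orders of magnitude, and commonly only one or two probes contribute much. At equal transcript abundance, three effective probes can give about triple the total of one. A twofold lead is thus insufficient grounds for choosing.

The analyst should first extract real cells from the raw probe-by-barcode matrix and tabulate mean counts per probe, with donors pooled and zeros included. Each mean is divided by the largest for its gene, and probes scoring below 0.2 are excluded for all donors. The following quantity is then calculated per cell and normalized:

Gene value = sum of retained probe counts / number of retained probes.

Because the threshold is a convention, the calculation is repeated at 0.1 and 0.3. Each receptor's leading probe should also be checked for signal in unexpected cell types.

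Whether this procedure improves accuracy remains unestablished. If the same receptor leads here and in the default sums, it is a reasonable first target. Otherwise, calibrated qPCR should precede the order.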